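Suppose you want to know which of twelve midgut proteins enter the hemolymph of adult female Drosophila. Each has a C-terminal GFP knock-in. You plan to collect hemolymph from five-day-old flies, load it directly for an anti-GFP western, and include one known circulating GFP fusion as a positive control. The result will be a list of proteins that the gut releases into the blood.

**1. How would this blot usually be read, and what is wrong with that?**

Once the control appears, blanks are usually put down to failed secretion or weak expression. But one control shows only that the blot works. In unenriched larval hemolymph at a few micrograms per lane, anti-GFP westerns miss roughly half or more of tagged proteins known to circulate. Whether adults give the same rate is unknown.

**2. How can you estimate the miss rate in your adults?**

Choose several proteins known to circulate in adults, also tagged by C-terminal GFP knock-in. Blot them beside an untagged line, at your usual load and a several-fold higher one, which may or may not help. Count those lacking a band of the expected size above background. Compare the candidates with this panel at the same load.

**3. What should you conclude about a blank candidate?**

If nearly all the known proteins appear at one load, use it and give blanks more weight. If many stay missing, list the candidate as inconclusive and use another assay before dropping it.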